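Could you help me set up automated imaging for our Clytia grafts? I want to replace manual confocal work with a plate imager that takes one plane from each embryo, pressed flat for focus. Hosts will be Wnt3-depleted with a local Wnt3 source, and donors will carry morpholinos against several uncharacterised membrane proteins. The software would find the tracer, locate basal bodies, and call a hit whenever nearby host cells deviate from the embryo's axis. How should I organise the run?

Record each graft's three-dimensional shape before anything flattens it. In these hosts, very roughly a third of grafts integrate poorly and form protruding rosettes. These act as aboral poles and redirect cells far into the host without any candidate knockdown. Your software would call them hits, and a single compressed plane could hide the protrusion.

1. Include control grafts in every batch, made identically but without the candidate morpholino. Add ungrafted hosts as a shape reference, and allow spare embryos for exclusions.

2. Stain cortical actin and acquire z-stacks of uncompressed embryos. Keep the confocal for this step if the plate imager cannot provide side views.

3. With the polarity results hidden, compare those views with ungrafted epithelium. Flag protrusions, rosettes and elongated border cells, report their frequency per treatment, and remove protruding grafts from hit calling.

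4. Record distance from the Wnt source. Even Strabismus and Flamingo knockdowns fail to reverse neighbours near it, so the software should label negatives there as uninformative.

5. Compute atan2(Δy, Δx) for each cell, where the differences are apical centroid minus basal body. This normally points aborally. Classify offsets under 1 µm as unpolarised.

6. Replace the single deviation score with circular means for the graft's oral, lateral and aboral sides. Compare treatments with controls using embryos as replicates.

7. Inspect the patterns. Polarity around a rosette converges on the graft and stays continuous across its edge. Strabismus or Flamingo loss breaks that continuity and reverses aboral neighbours alone. Your proteins may behave differently, so check before making that signature a requirement.

8. If flush controls also redirect the host, try injecting morpholino and tracer into one blastomere at the 16-cell stage. This avoids surgery and is workable, although it has not been shown to be superior.

Let the software call hits only among flush grafts far from the source, measured against their matched controls.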